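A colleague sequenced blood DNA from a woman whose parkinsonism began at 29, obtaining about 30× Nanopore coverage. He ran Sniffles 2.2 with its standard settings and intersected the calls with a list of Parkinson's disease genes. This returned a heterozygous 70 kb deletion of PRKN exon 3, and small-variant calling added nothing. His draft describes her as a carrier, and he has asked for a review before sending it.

The draft should say "undetermined" until he has examined depth. Sniffles can get this deletion right while discarding a larger one on the other allele. Above 50 kb, it requires a deletion's central depth to be below about 0.66 of flanking depth, and uneven coverage can lift the expected 0.5 past that limit.

He should plot binned depth over PRKN and a few megabases on each side, taking copy number as 2 × local depth / diploid baseline. He should then rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. This can restore a lost deletion, but it is permissive, so new calls need support from depth and junction reads.

A stretch at three or four copies matters even if it has no call, since large gains can escape both tuning and realignment. Any second variant must be phased with reads or optical genome mapping before he reports compound heterozygosity. His original conclusion stands only if the other exons have normal dosage and neither relaxed nor small-variant calling yields a credible second variant.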